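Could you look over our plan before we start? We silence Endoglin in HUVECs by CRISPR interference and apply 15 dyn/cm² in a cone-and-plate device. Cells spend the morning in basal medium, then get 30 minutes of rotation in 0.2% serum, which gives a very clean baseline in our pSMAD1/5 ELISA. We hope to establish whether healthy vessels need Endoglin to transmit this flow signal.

A quick run would probably label Endoglin essential when the cells were simply short of the ligand it helps capture. Your medium carries about one five-hundredth of circulating BMP9, or 1–30 pg/mL, whereas ALK1 needs around 50 pg/mL for half-maximal activity. Stopping early would also hide a later change of direction.

Build the experiment around cells that stay in complete medium with 20% serum, and accept the higher baseline. Collect silenced and non-targeting cultures after 30 minutes and 24 hours of low or high shear, with matched stationary dishes. Raise the cone speed gradually for long high-shear runs, and guard against evaporation.

Expect little difference between the lines early, and more pSMAD1/5 in silenced cells after a day. To see whether that excess depends on BMP9/10, repeat the long run with medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc, which should remove it.

Keep your present protocol as a side comparison, and judge necessity from the rich medium. This pattern comes from limited culture work and remains unconfirmed in vessels.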